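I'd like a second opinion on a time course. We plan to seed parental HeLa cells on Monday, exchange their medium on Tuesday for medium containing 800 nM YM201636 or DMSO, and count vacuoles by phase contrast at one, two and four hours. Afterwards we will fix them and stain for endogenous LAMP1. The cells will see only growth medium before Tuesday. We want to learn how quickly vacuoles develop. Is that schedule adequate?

Yes, a single medium exchange suits this experiment. The occasion for extra handling is when cells have been exposed to transfection reagents, since bench experience, though informal, is that YM201636 readily precipitates in their presence. Such cells get at least three washes with complete medium before dosing. Yours will have met only growth medium, and you are detecting LAMP1 with an antibody after fixation, so there is no reagent to wash away.

On Tuesday, dilute the stock to 800 nM in warm, fresh medium and mix it well. Prepare the control medium with the same final percentage of DMSO. Aspirate each well, add the appropriate medium, and note the time, staggering the additions if imaging will take more than a few minutes per well.

Photograph several fields at one, two and four hours, choosing them by position, and use one size threshold for calling a vacuole throughout. Fix the cells straight after the last images. Go ahead with the schedule as you have written it.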